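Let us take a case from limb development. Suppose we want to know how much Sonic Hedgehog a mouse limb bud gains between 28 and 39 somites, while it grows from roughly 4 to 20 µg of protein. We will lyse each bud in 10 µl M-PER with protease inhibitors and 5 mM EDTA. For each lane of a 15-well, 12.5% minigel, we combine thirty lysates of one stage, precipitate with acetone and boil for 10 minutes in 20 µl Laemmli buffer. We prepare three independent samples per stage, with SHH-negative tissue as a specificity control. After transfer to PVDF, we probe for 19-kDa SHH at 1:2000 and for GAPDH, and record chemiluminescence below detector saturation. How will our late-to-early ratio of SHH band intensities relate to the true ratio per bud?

With thirty buds in every lane and an unsaturated detector, we might expect the band ratio to equal the true ratio per bud. That requires SHH to be transferred and detected equally well in both lanes, however, so we should check what else they contain.

Thirty early buds supply about 120 µg of protein and thirty late buds about 600 µg, whereas a narrow minigel lane handles roughly 20 to 40 µg. Both are overloaded, the late one grossly. Its pellet is unlikely to dissolve fully in 20 µl, what does dissolve will smear, and abundant proteins migrating near 19 kDa will compete with SHH for the membrane. These losses occur before any light reaches the detector. GAPDH cannot correct them, since its own signal will have plateaued, and all three replicates will share the bias.

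Our ratio will therefore most likely underestimate the true gain, by an amount we cannot recover from this blot. We should load equal, modest amounts of protein, confirm linearity with a dilution series, and multiply SHH per microgram by protein per bud.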